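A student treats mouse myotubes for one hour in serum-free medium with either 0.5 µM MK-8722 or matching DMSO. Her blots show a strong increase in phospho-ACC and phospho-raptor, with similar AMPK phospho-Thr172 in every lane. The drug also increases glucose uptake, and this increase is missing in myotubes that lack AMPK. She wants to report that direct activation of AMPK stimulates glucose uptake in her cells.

**1. When would a result like this be wrongly credited to direct activation?**

That happens when the dose is high enough to cause energy stress. From a few micromolar upward, MK-8722 can also activate AMPK through AMP sensing, and around 10 µM it can impair respiration. Both routes need AMPK, so a knockout removes both and cannot tell them apart. Climbing phospho-Thr172 is the warning sign.

**2. Does that concern apply to her experiment?**

It does not. She used 0.5 µM for one hour, which is within the range where brief treatment activates signalling in muscle cells without detectable harm to respiration. Her blots agree, because the substrates respond strongly while Thr172 stays level. An allosteric activator makes the existing enzyme work faster, so it needs no extra Thr172 phosphorylation to have an effect.

**3. How should she proceed?**

She should compare drug with DMSO in each genotype across independent cultures, as usual, and report that direct AMPK activation stimulates glucose uptake under these conditions. She has no reason to change the dose or add an AMP-insensitive mutant.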